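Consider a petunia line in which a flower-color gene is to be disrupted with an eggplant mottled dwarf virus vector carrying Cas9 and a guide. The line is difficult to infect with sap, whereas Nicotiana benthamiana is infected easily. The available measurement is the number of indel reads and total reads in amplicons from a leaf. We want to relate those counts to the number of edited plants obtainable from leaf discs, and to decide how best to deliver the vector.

Let f be the fraction of leaf cells infected and e the fraction of target copies edited within them. Leaf editing, measured as indel reads over total reads, is then approximately L = fe.

For a given guide, delivery should therefore maximize f. A graft lets easily infected N. benthamiana supply the virus, but phloem flow alone does not predict how extensively the recipient becomes infected. Tobacco edits about three times better as the rootstock than as the scion, probably through higher f. Petunia may differ, so make both arrangements, heal for seven days, inoculate the N. benthamiana, and choose by measured L.

Now let infected cells regenerate at a rate w relative to uninfected cells. Their share of shoots is wf/(wf + 1 − f), which falls below f whenever w is less than one. This is the likely, though unproven, reason that tobacco's edited-plant fraction is only about L/2.

Borrowing that factor provisionally, k edited plants require N = 2k/L regenerants. For k = 8 and L = 0.40, raise 40 plus a margin, and genotype the first petunia shoots to check the factor.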